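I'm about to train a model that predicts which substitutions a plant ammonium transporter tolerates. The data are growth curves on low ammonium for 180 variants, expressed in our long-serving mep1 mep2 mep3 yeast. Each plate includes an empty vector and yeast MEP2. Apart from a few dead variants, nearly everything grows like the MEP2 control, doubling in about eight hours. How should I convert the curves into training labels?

Labels are usually scaled between the empty vector and the positive control, but that assumes the host lets good transporters show their advantage. If your old triple mutant grows slowly for an unrelated reason, badly impaired variants can score as normal, and the model will learn that harmful substitutions are tolerated.

Before training, grow the true wild-type parent with both controls in your low-ammonium medium. Estimate each µ by regressing ln(OD) on time over the exponential phase, and compute µ(MEP2 rescue)/µ(parent). Expression level, plasmid burden and restoring only one transporter can all lower this ratio somewhat. A value far below one, given your pile of identical scores, is reason to replace the host.

In that case, delete the three MEP genes with Cas9 in a healthy parent, maintaining it on arginine. Cure the guide plasmids, confirm improved rescue, and remeasure all 180 variants. Rescaling cannot recover differences that the old curves never recorded. Use rates from the validated host as labels. If they still cluster, check uptake directly for a subset before calling those substitutions harmless.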